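Radioactive pyrophosphate ends up in ATP only if an amino-acid-activating enzyme runs backwards. That exchange is a standard test for such enzymes, yet a working one can give nothing, probably because it barely reverses. Trap the product of the forward reaction, and its activity appears.

In a chip lined with kidney cells, injury is often judged by a protein, KIM-1, in the outflow. Cells must both make and shed it. Some compounds kill without raising it, possibly by reducing shedding, although the positive control works. Each test, then, asks for something beyond the activity we care about.

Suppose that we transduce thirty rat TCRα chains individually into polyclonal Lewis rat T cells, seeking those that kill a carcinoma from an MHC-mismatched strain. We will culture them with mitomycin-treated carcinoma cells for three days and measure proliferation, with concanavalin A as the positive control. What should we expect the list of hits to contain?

Our extra demand is cell division, which stands where reversal and shedding stood. A T cell can kill without meeting it. And concanavalin A, like the chip's control, shows only that a different stimulus gives a signal.

So expect an incomplete list, with useful chains labeled inactive. In mice, limited evidence puts the loss at about half, perhaps because tumors supply little costimulation. In rats this is a suspicion, and the size is unknown.

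To find out, add the stimulator that recovers missed chains in mice: splenocytes carrying the tumor's MHC haplotype. Start with 300,000 mitomycin-treated splenocytes per 100,000 responders, with Lewis splenocytes as controls. Advance chains that pass against either stimulator. Since this still measures division, let killing of the carcinoma, with a syngeneic tumor spared, decide, and test some double negatives too. Any splenocyte-only hit that kills is a chain that the original plan would have lost.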